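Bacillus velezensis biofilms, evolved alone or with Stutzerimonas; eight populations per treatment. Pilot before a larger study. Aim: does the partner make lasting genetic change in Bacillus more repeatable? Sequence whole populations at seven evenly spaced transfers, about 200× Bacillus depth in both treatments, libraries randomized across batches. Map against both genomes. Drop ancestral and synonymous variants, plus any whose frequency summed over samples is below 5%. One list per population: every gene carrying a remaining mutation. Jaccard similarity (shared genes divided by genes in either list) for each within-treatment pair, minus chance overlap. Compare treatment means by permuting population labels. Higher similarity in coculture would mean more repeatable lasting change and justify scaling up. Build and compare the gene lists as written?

For your comparison to answer the question, the lists must be measured equally well in both treatments, the test must respect the replication, and the listed genes must represent lasting change.

Matched Bacillus depth, randomized batches and mapping against both genomes address the main detection biases. Permuting whole populations handles the dependence among pairs, and subtracting chance overlap addresses differences in list length.

That leaves persistence, and nothing in the filter requires it. A mutation that reaches 10% at the second transfer and then disappears passes, as does one hovering at 1% in all seven samples, which is only two reads each time. Either puts its gene on the list with the same weight as a mutation that fixes.

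Would that merely add noise? It could also bias the comparison, because the partner may change population size and competition among lineages. Suppose the same easily mutated genes rise briefly in every coculture, but different mutations ultimately win. Coculture would score as highly repeatable even though its lasting changes were not. Conversely, many private, short-lived mutations could hide identical winners. Neither the chance correction nor the permutation can recover the timing once it has been collapsed into a list, so even a significant result could mislead your decision to scale up.

Your seven time points already hold the missing information, so no extra sequencing is needed. Don't build the lists as written. Before looking at the treatment contrast, define lasting change from the trajectories, for example as a mutation at 10% or more in both of the last two samples, and list only genes carrying such mutations. Then run the same corrected Jaccard comparison and permutation, and base the larger study on that result.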